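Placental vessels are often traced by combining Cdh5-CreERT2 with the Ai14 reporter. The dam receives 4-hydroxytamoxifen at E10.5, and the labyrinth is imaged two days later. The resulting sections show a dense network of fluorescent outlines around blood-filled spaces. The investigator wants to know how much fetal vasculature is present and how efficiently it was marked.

Begin with what makes a cell red. Ai14 can switch on wherever enough CreER is present during the pulse, regardless of cell identity. Trophoblast inherits the same transgenes as the embryo, and some of it recombines, probably because it expresses Cdh5.

Next, follow the barrier from mother to fetus. Sinusoidal giant cells show labeling, as does MCT1-positive syncytiotrophoblast I. MCT4-positive syncytiotrophoblast II does not. Most endothelium is labeled, along with approximately 70% of hematopoietic progenitors. It follows that:

Red area = labeled endothelium + labeled blood cells + labeled trophoblast.

The last term outlines maternal spaces, so equating red outlines with fetal vessels inflates the vasculature. Its size is unknown, which rules out subtracting a standard amount. Identity must therefore come from a separate stain. Measure vessels with Endomucin or CD34, and then calculate:

Labeling efficiency = red, marker-positive endothelial cells / all marker-positive endothelial cells.

The layer assignments have limited support. Test them in your material by confocal imaging of both MCT markers, looking for a reporter-free MCT4 band between two red compartments.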